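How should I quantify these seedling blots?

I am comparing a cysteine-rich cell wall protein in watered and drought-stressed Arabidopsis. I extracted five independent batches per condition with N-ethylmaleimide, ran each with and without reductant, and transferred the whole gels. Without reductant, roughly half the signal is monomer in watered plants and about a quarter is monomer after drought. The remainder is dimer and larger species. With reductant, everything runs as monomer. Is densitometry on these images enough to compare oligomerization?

Best answer: The standard approach pairs non-reduced with fully reduced lanes, and its weakness is that both can sit at a limit. A protein with many cysteines may be all oligomer in every non-reduced sample and all monomer after complete reduction, however much the crosslinking differs. When that happens, you need matched intermediate doses of reductant to separate lightly linked material from heavily linked material.

Your non-reduced lanes show substantial monomer alongside the larger species in both conditions. They can already register a change, so go ahead with the blots you have.

Use exposures in the linear range, subtract background, and draw the same monomer, dimer and oligomer regions in each lane, counting the wells with the oligomer. Divide oligomer signal by the sum of all three regions. Compare those fractions between conditions, treating each batch as one replicate, and give the difference with a confidence interval. Since reduction collapses everything to monomer, you can also use the reduced lanes, corrected for loading, to see whether drought changes the protein's abundance.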